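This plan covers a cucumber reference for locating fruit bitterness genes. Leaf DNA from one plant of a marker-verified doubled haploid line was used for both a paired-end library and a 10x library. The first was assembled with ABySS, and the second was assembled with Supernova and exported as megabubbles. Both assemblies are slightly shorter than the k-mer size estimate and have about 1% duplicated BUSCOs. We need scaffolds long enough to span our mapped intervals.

The natural first move is to scaffold the ABySS contigs with the Supernova assembly, and we will do exactly that. This approach goes wrong when a guide from heterozygous or pooled material contains alternative haplotypes, which can enter the scaffolds as false gene copies. Our single doubled haploid plant is essentially homozygous, leaving no alternative haplotype for megabubbles to write out. The guide's length and BUSCO score bear this out, so no new export or purging is planned.

We will remove organellar and contaminant sequences, then run SSPACE-LongRead with the existing export. Joins will be checked against read pairs, barcodes and genetic marker order, and contradicted joins will be broken. Routine reporting will cover length, N50, gaps and BUSCO scores before and after scaffolding.

After masking repeats and annotating genes, we will place the flanking markers and list the candidates in each bitterness interval. Similar neighboring genes with normal coverage will be treated as real tandem copies and retained.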